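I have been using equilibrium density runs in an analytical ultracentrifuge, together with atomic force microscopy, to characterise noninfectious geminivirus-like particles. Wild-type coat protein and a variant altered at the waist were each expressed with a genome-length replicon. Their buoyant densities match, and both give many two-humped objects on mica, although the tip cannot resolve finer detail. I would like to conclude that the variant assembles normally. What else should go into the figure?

Add images that resolve the junction. With genome-length DNA, a protein unable to form the geminate interface can still produce doubles, two neighbouring isometric shells that would give both your normal density and your two humps.

Negatively stain identically handled samples and score electron micrographs blind. Accept a pair as geminate (G) only if a straight seam crosses its entire width. Rounded pairs without that seam are doubles (D). Compare G/(G + D) with wild type, recording singles and uncertain particles separately. Claim normal assembly only if true geminates reach wild-type frequency.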